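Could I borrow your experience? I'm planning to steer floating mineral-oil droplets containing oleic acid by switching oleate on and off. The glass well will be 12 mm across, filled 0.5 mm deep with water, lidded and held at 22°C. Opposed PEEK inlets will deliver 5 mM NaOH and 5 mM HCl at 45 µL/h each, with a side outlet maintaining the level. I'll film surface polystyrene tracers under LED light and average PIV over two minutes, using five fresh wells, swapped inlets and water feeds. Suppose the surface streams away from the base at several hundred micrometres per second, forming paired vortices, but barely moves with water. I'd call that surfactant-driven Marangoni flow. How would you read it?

The direction makes chemical sense to me. Base converts oleic acid to oleate and lowers surface tension, while acid reverses this, so the surface should be pulled away from the base. In a confined well, the return flow can form paired vortices. Still, water feeds remove density differences and reaction heat along with the surfactant switching, and those effects would also follow swapped inlets, so I need to estimate them.

Pumping is easily dismissed. Spread over a cross-section of about six square millimetres, 45 µL/h gives roughly 2 µm/s, and the water feeds test this directly.

Buoyancy could matter in a deeper dish, but these solutions differ from water in density by only about 0.02%. The resulting speed scales with the cube of depth, and for half a millimetre I estimate a few micrometres per second at most. That is around a hundred times too slow.

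Neutralisation could drive thermal Marangoni flow, but these feeds release only about 3 to 4 µW. With heat escaping into the glass, I would expect differences of a few thousandths of a degree, giving perhaps ten or twenty micrometres per second. The lid and LED limit evaporative cooling and lamp heating, both of which would also appear with water.

Could the tracers move without the liquid? Polystyrene can drift in ion gradients, but only at roughly micrometres per second here, and that would not explain vortices. By comparison, a surface tension difference of just a few hundredths of a millinewton per metre could produce your speeds. Oleate can easily supply that, whereas such dilute acid and base alone barely alter surface tension.

With the oleic acid droplets present as described, I would read this as surfactant-driven Marangoni flow and go ahead as planned. I am quite confident, because the risk of any competing mechanism reaching that speed looks small.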